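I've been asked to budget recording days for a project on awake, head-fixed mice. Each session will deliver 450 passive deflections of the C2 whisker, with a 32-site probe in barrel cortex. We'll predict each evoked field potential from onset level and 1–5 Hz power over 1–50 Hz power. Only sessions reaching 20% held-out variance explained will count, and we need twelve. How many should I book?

The booking depends on a pass rate, and the pass rate depends on a cutoff frequency that somebody chose for a different physiological state. A summary carried over like that can throw away the variation that matters in its new setting. Every score then comes out low, and the preparation gets the blame.

Our 5 Hz edge comes from anesthetized animals. Quiet and active waking differ up to about 20 Hz, which is probably why it serves awake cortex badly. I should expect scores a little under a fifth with that band, and a little over a quarter with a fitted one. Our threshold sits between them, so I could reject usable sessions and book weeks of needless replacements. The other probe sites won't rescue the scores, since extra channels add nothing to one near layer 4.

I'll fit the band for each recording before applying the threshold. With 30% of trials set aside, I'll use five-fold cross-validation on the rest to try several lower limits from 1 Hz, and upper limits from 5 to at least 40 Hz. The best is typically near 1–27 Hz, so stopping at 10 Hz would usually miss it. Then I'll score the untouched trials and record the band beside each score. I'll book a first block of six sessions, and budget the remainder from their tuned pass rate.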